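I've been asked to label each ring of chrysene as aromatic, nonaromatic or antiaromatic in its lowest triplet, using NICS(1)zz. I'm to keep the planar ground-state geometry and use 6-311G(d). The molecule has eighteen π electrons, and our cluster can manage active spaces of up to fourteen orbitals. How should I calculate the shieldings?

I'll be turning numbers into categories, and whichever approximation I pick will sit beneath every convergence test I run. Tests that share a choice can't reveal how much depends on it, so borderline verdicts look safer than they are. Geneticists meet this when testing for weak gene flow between species: several small sets of species can agree, yet support vanishes when the full set is analysed.

My shared choice would be the electronic-structure method, and my weak signal would be any ring near zero. The direction is something I have to know beforehand. In small acenes, UB3LYP-GIAO puts triplet NICS(1)zz about 10–30 ppm above full π-space CASSCF, even with ⟨S²⟩ near 2, for reasons not established. Chrysene is larger and angular, so I can only suspect that it too might acquire a falsely antiaromatic ring.

CASSCF-GIAO would be my first choice, but eighteen orbitals are beyond us. I'll therefore run both UB3LYP-GIAO and UHF-GIAO, which tends to err the other way, with identical geometry and basis. I'll take the orbital contribution 1 Å above each ring centre and accept labels on which they agree, without treating the pair as strict bounds. Where modest values straddle zero, I'll give both and write "probably nonaromatic".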